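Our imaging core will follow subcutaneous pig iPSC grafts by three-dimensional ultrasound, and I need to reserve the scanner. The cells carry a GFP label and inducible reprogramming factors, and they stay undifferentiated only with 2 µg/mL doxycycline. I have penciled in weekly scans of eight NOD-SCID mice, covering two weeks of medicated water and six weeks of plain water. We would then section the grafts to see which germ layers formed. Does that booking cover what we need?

Change the booking so that graft size sets the dates. Cells that need doxycycline in culture can still need it in an established tumor. Your schedule could remove support from tiny grafts and leave too little to section, giving a false negative.

Supply 2 mg/mL doxycycline in the water from injection until each tumor approaches 10 mm across, within humane limits. Reserve about seven weeks for this. Then give plain water, scan daily and harvest on day seven. Collect sooner if the diameter halves or falls to 5 mm.

Take care if the scanner reports volume. For a sphere, V = πd³/6, so 10 mm corresponds to about 520 mm³ and 5 mm to about 65 mm³. A week can cost that much tissue, yet lineage markers can already be detectable by then. Combine histology with βIII-tubulin, smooth muscle actin and SOX17 staining, requiring overlap with GFP.

The evidence for these timings is thin, so use the daily scans to learn how fast your own line regresses.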